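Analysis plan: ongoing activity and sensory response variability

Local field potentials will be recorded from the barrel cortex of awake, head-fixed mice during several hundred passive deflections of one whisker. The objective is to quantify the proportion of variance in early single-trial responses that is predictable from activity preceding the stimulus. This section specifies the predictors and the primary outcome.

The synchronization band will be tuned for each recording. In this preparation, the conventional 1–5 Hz numerator underestimates predictability, and tuning, which typically selects about 1–27 Hz, increases held-out variance explained by around half.

One channel near layer 4 will supply both predictors: activation (mean voltage in the final 10 prestimulus milliseconds minus that from −1000 to −200 ms) and candidate-band power over 1–50 Hz power (2-s prestimulus window). Five-fold cross-validation on 70% of trials will select among upper limits of 5–40 Hz. The primary outcome will be variance explained in the remaining 30%.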